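A uniform test does not give living specimens a uniform past, and their past can shape the response.

Cereal breeders rank winter hardiness by freezing leaves and measuring their fluorescence. Under the same freezing programme, newly cold-hardened leaves predict survival poorly, while undamaged late-winter leaves do better, possibly because their membranes must first experience natural frosts.

Likewise, human stem cells given identical instructions to become blood vessel precursors can convert more completely if previously grown in one medium than in another. Nobody knows why. In both cases, the deciding step precedes the test.

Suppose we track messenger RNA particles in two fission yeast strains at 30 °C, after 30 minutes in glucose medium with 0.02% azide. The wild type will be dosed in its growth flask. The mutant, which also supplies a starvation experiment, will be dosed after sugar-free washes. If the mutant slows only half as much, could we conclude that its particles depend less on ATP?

The final conditions match, but the preparation changes along with the strain. Washing corresponds to the leaves' weather or the stem cells' earlier medium, and its effect could be credited to the mutation.

The analogies cannot supply a direction. That comes from budding yeast, where direct azide reduces particle diffusion by roughly 60%, but the same dose after washing by only 30%, probably because the cytosol acidifies less. Fission yeast may behave similarly, so the conclusion would be unsafe.

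Treat delivery as a variable. Split each strain between direct dosing and five sugar-free washes before dosing, with untreated and washed-then-refed controls. Measure ATP, cytosolic pH and cell volume, since slowing alone does not establish ATP dependence. Then compare strains only within one protocol.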